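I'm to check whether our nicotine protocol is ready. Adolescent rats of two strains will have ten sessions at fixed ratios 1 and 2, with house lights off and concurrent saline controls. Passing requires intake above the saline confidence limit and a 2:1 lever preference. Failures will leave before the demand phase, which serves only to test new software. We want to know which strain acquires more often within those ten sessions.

A fixed cutoff can make the slow look incapable. Fly cells seem to ignore a division-arresting drug given on the schedule for human cells, although it simply acts later. Likewise, some rats with substantial intake discriminate only once ratios escalate, and dropping them can exaggerate a strain difference in eventual acquisition.

But that error needs a claim about eventual ability, and ours concerns speed. Late acquirers may well exist here, yet a rat that discriminates in session fifteen still hadn't by session ten.

The protocol can run unchanged. I'll confirm catheter patency as usual, classify after ratio 2, drop the failures, and report the proportions acquiring within ten sessions.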